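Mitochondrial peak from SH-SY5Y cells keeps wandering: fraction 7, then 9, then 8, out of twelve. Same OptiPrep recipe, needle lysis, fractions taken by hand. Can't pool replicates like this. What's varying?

My best bet is that your fraction boundaries are moving. With twelve hand-collected fractions, a consistent 10% volume error shifts the peak by almost one tube by fraction 8, and differences in load or layer volumes add to that. Fix those volumes, collect from the meniscus with the same pipette, and weigh the fractions to check them.

Next is the gradient itself, since layering and standing time change its shape even with an identical recipe. Mix the OptiPrep bottle well, prepare one batch of working solutions, and keep diffusion time, temperature, spin and braking constant. Less likely is variable needle lysis, because damaged or clumped mitochondria band differently. Standardize cell number, buffer volume, gauge and stroke count, check breakage with trypan blue, and clear nuclei twice at about 800 g for 5 to 10 minutes.

To tell these apart, split one lysate across two gradients, photograph the bands against a ruler, and measure each fraction's refractive index. Bands at the same height but in different fractions implicate collection. Different heights at the same density point to the gradient. If the pair agrees but separate preps peak at different densities, look at lysis, buffer osmolarity and cell state. Without a refractometer, read diluted fractions at 340 nm against iodixanol standards, ideally using a parallel blank gradient.

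You may still be able to use the three existing runs. Measure the density of any leftover fractions and, if the peaks agree, pool by density rather than tube number. Otherwise, align on the mitochondrial marker peak and take one fraction either side, first checking that ER and lysosomal contamination is comparable. Keep biological replicates separate if you need statistics.

If you only need the mitochondria, switching to a step gradient and collecting the visible interface will be easier to reproduce.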